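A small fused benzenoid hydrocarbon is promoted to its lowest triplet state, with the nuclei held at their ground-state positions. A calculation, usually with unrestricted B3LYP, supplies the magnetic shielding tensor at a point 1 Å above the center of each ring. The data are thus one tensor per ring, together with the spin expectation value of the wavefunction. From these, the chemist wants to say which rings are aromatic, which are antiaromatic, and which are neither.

A perpendicular field induces ring currents, whose orbital shielding gives NICS(1)zz = −σzz. Antiaromatic currents arise from field-induced mixing with higher electronic states, so their calculated strength depends on how electron correlation is treated. In small acene triplets, UB3LYP comes out roughly 10–30 ppm above full π-space CASSCF, even without appreciable spin contamination. A ring near zero can therefore appear antiaromatic. Hence, use CASSCF-GIAO with every valence π electron and orbital active. Failing that, add UHF, which usually errs oppositely, at identical geometry and basis. Accept shared labels, and read modest values straddling zero as probably nonaromatic.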